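In at least one yeast septin complex purified from E. coli, filaments carry dots about every 32 nm when imaged by atomic force microscopy on mica in 750 mM KCl. The dots lie along one side of single filaments and on the outer faces of pairs. They are present without added lipid, after detergent lysis and affinity purification with high-salt washes, and they occasionally fuse. Deleting the C-terminal extension of either of two partner subunits removes them, although filaments still assemble. The usual reading is that the dots are the deleted domains. But a deletion removes both a domain and anything it carries, so that reading risks assigning bound material to the protein's structure.

The likely explanation is E. coli lipid carried through purification, which fits the fusion and the small clusters also visible by negative-stain electron microscopy. That identification rests on appearance and behaviour, so the dots could still be the extensions' own coiled coils or residual detergent.

1. By default, describe such features as dependent on the deleted region, and do not assume that purified protein is free of lipid.
2. Before assigning them, extract equal amounts of a dot-bearing and a bare construct with chloroform and methanol. Run thin-layer chromatography with a buffer blank and phospholipid and detergent standards. To confirm sensitivity, also extract a sample spiked with no more lipid than the dots would contain, judging by their size and number.
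3. If lipid or detergent is present, you have carry-over. An excess in the dot-bearing construct suggests, but does not prove, that it forms the dots. The first thing to try is washing the immobilized protein with a dialyzable detergent such as CHAPS, removing the detergent, and reimaging with and without added lipid. Dots that vanish after washing and return with lipid point to bound lipid. This cleanup is unproven, so confirm that the complex stays intact.
4. If neither is present and the spike is detected, favour protein and skip the cleanup.

Not every deletion removes the dots: filaments lacking a third subunit's extension keep them at a closer spacing. Whether they occur at physiological salt, on membranes or with other membrane-binding proteins is unproven, so allow for carry-over there too. Test the constructs for lipid directly before calling a feature a protein domain on the strength of a deletion.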